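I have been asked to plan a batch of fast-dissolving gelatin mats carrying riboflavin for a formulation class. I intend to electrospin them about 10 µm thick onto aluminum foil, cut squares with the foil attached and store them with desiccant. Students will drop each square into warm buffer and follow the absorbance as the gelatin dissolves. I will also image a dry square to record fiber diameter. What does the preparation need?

The absorbance curves will come from water entering the mat, dissolving the gelatin and freeing the riboflavin. The diameter measurements will come from dry fibers stored just like the ones the students receive.

Thin gelatin does make me think about backings. If I needed a membrane that lasted in culture, I would crosslink it, and humid glutaraldehyde vapor can swell and fuse the fibers. I would also have to move a delicate sheet into a holder. For that job I would compare bare, foil-backed and polyvinylpyrrolidone-backed mats, turning first to the polymer backing if the bare ones fused or broke.

These squares are supposed to dissolve, however, so they will never enter a crosslinking chamber. Nobody has to peel them either, since the foil goes into the buffer with them. A second soluble polymer would only complicate the release curve.

I will spin straight onto foil, keep the squares dry and protect the riboflavin from light. Then I will image one and hand out the rest uncrosslinked, as planned.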